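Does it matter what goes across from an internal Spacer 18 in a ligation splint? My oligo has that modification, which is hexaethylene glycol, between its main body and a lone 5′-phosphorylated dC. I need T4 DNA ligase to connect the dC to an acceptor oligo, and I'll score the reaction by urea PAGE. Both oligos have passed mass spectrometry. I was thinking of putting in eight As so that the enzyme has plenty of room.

It matters a great deal, and eight As will probably give you next to nothing. Use two Ts.

Every base you add is distance the linker may have to cross. Spacer 18 typically reaches about 19 Å, which suits two stacked bases. Even six come to about 29 Å, beyond its fully stretched 24.5 Å. The extra bases then have to loop out, which Ts apparently manage and strongly stacked As resist. Six Ts can beat six As by a factor of several tens, but eight is too many even for T. Don't remove the gap altogether, since that also ligates poorly.

The mechanism hasn't been confirmed structurally, so order splints with one, two and three Ts and compare them.

For each, use 3.3 µM oligo, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and ATP at 33 µM or less. Take samples over six hours at 20°C. A band about one nucleotide above your substrate is the adenylate, and if it builds up, try less ATP. A splint mismatched at the dC should usually give roughly 100-fold less product.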